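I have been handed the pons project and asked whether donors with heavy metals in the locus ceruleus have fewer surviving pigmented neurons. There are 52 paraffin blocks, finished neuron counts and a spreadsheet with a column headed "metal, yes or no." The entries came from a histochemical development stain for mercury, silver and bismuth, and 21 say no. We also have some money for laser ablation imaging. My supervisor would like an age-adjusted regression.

The regression depends on that column, and it really records whether autometallography found reactive inorganic deposits. The stain is very sensitive to those, but it misses other forms that ablation would count. I should be prepared for half or more of my 21 negatives to contain metal, chiefly silver. That figure comes from little evidence, largely from multiple sclerosis tissue, so I will check it here.

My first job is therefore to get all 52 mapped. I cannot simply substitute maps for stains either, since sparse deposits can stain while remaining below the instrument's limit.

I will cut adjacent sections for the two techniques. Every staining run gets a known positive, plus a counterstain-only slide so that I do not mistake neuromelanin for grains. My score will be the percentage of neurons holding ten or more grains.

For ablation, I will request unstained 7 µm sections, a 50 µm spot, and silver-107, mercury-201 and bismuth-209, with phosphorus for cellularity. The neighboring stained slide will locate the nucleus. I must match left with left, because the sides can differ.

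I will read coded maps against thresholds drawn from blanks and nearby tissue, accepting anatomical patterns and distrusting cut edges. If silver looks questionable, silver-109 will test for interference and processing blanks for contamination.

Then I can replace the column with four categories: both positive, stain only, map only and neither. Map-only cases divided by all stain negatives, with a binomial interval, will tell me how misleading the old "no" was. Only "neither" becomes my regression's reference group, and I will call it metal undetected.

If we want to say that any grains are silver, a matching map will not suffice. I will pretreat another section with potassium cyanide, under our safety procedure, and stain again. Vanishing grains would support silver, and surviving ones would implicate mercury or bismuth.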